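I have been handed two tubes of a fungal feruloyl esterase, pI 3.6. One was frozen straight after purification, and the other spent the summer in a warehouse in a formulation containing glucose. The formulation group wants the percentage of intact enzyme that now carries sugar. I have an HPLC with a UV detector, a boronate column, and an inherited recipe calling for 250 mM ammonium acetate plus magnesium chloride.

My first instinct is to keep the salt, since enzyme and ligand will both be negatively charged. But making more protein bind is no help if that protein is unglycated. With such an acidic enzyme, the inherited recipe could have me counting nonspecific adsorption as glycation.

I will remove the glucose by size exclusion and load in just 100 mM ammonium acetate at pH 8.6, without magnesium. That figure comes from a single enzyme, so I will try concentrations on either side with both tubes. I want the least binding from the frozen tube that I can get while replicate injections still agree.

For elution I will add 400 mM sorbitol, then check that a higher dose releases nothing further. Anything stranded on the column would make my answer too low.

For each tube I will report bound area divided by bound plus flow-through area, blank-corrected at 280 nm. Intact masses will tell me whether unglycated enzyme is still retained. Only substantial +162 Da material in the flow-through would persuade me to put salt back.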